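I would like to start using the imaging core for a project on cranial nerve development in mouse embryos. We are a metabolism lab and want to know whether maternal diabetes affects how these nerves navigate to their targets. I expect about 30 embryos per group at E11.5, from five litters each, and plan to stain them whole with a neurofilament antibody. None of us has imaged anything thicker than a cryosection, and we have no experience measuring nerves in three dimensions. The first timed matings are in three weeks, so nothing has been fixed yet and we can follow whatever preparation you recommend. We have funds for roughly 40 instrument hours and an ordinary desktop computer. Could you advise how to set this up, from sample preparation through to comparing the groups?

I would use whole-mount immunofluorescence, solvent clearing and confocal imaging, piloted now on a few spare E11.5 embryos. Your real sample size is five dams per group, so extra litters would help more than extra embryos.

Fix overnight in 4% paraformaldehyde at 4°C, dehydrate into methanol and store at minus 20°C. Record maternal glucose, tail somite number and malformations, since diabetes can delay development and mimic a guidance defect. Bleach in Dent's bleach, rehydrate and block overnight in 5% serum with 0.5% Triton. Rock in 2H3 anti-neurofilament, starting around 2 µg/ml, for three days, then a far-red secondary for two, washing for a day after each. Include both groups in every batch.

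Dehydrate and clear in BABB, using sealed glass chambers because it attacks plastics and objectives. Ethyl cinnamate is a safer alternative if the core prohibits BABB.

Tile the head and branchial arches at 10x, with 1 to 2 µm pixels and roughly 4 µm steps. Budget five hours for training and the pilot, 30 for imaging and five for repeats. That allows 30 minutes per embryo, so image one consistent side if necessary. Light-sheet is faster, if available, but produces larger files.

Code the filenames and score nerves V, VII, IX and X blind for misrouting, defasciculation, fusion and abrupt thinning. Choose one or two primary measurements beforehand, such as ophthalmic branch length relative to head size, and trace them in Fiji's free SNT plugin. Cropped stacks should run on 16 to 32 GB of RAM. Measure in 3D, because projections foreshorten nerves. Length can look normal when some axons stall and the rest carry on, so if an unbranched stretch thins after a turn, divide its greatest width beyond the turn by its width at the turn. That ratio is unproven for these nerves, so check that it is consistent in stage-matched controls.

Compare groups using litter means, or a mixed model with litter as a random effect, with and without adjustment for somite number. Short nerves that match their stage suggest delay, whereas wrong trajectories suggest faulty guidance.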